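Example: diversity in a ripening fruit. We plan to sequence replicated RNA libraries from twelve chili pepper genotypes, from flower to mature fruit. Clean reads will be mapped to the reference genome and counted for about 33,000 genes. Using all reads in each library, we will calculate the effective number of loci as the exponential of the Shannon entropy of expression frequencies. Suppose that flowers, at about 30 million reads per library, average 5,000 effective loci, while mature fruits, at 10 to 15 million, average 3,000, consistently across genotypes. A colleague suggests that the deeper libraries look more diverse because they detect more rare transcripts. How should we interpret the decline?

Let's start with what entropy rewards. Each gene contributes according to its frequency, so a transcript seen once in 30 million reads adds almost nothing. Shallow sampling does lower the estimate, by roughly the number of expressed genes divided by twice the read count. With 33,000 genes and 10 million reads, we get about 0.002 natural-log units, or 0.2% of the effective number. Our decline is ln(5,000/3,000), or 0.51, hundreds of times larger. Even losing half the reads in mapping would leave depth negligible.

Now let's follow the material through the tubes. Ripe pepper brings sugars, pectin and pigments into the extraction, which can reduce RNA yield and inhibit reverse transcription. Uniform losses leave frequencies unchanged, however, and PCR would need a severe input bottleneck to erase this much diversity. Oligo-dT selection, if we use it, favours 3′ ends in degraded RNA, but we would expect damage on this scale to show in RNA integrity and coverage.

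We should also ask what survives cleanup. Ribosomal or plastid reads could dominate a library and depress entropy, but only if they enter our gene counts. Ordinary transcript selection and counting largely exclude them, and a glance at the top genes will confirm that.

We should therefore read the 40% decline as real: mature fruit concentrates its expression in fewer genes, as we would expect when a flower's many tissues give way to a specialised, ripening organ. This describes reduced evenness and does not mean that 2,000 genes switched off. Subsampling everything to 10 million reads should still give about 5,000 and 3,000.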